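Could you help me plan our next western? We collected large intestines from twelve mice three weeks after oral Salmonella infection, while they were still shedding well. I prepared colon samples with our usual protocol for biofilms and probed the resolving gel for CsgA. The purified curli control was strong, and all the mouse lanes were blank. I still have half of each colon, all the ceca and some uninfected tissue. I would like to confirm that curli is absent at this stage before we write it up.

Curli embedded in gut tissue can stay polymerized after the one formic acid treatment that suffices for cultures. Your signal may have been discarded with the wells. Purified fibers can dissociate more readily, so your control does not exclude this.

Pulverize both organs separately in liquid nitrogen. Boil 50 mg portions in 500 µL SDS sample buffer for 10 minutes, spin (25,000 × g, 5 minutes) and rinse the pellets twice with water.

Now make the essential change. Under a hood, suspend each pellet in 500 µL of 90% formic acid, hold at −80°C for an hour and freeze-dry for 24 hours in an acid-compatible system. **Complete that sequence three times, renewing the acid.**

Add 50 µL sample buffer, clarify and promptly run 20 µL without heating. Leave the stacking gel on for transfer, and look for the 15–17 kDa monomer and its dimer against identically processed uninfected tissue.

Three passes are not proven to be exhaustive. If staining remains solely in the wells, keep treating before you call any mouse negative.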